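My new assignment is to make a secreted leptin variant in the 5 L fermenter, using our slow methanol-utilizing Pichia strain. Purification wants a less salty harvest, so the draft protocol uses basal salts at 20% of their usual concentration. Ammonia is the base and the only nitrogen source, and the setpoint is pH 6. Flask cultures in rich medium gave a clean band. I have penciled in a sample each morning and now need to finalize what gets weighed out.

I need ammonium chloride on that list, about 5 g/L, dissolved before the first pH adjustment. With only a fifth of the phosphoric acid to neutralize, I would start with roughly 70 mM ammonium instead of 350, and the base pump cannot sense a nitrogen shortage. Unsupplemented cultures like this can turn proteolytic suddenly. My morning sample might show that all the leptin had already gone, so waiting for a warning is no protection. The remedy rests on limited practical experience, so I will check ammonium and band integrity every few hours on this first run.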